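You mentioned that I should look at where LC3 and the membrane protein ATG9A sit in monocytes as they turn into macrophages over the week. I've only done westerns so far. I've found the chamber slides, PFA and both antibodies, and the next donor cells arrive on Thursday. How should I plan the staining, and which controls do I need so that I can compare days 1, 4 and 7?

Seed a separate slide for each day from the same donor, at roughly 100,000 to 200,000 cells per well of an eight-well slide, with your usual differentiation medium. Feed at the same interval before each fixation, since feeding alters autophagy.

Fix in 4% PFA for 15 minutes, washing gently because day 1 cells detach easily. Store in PBS at 4°C and stain everything together. Use 0.05% saponin throughout, block Fc receptors with 5% human serum, and check that your primaries come from different species.

For each day, include unstained wells (autofluorescence rises), secondary-only wells, and 100 nM bafilomycin A1 for two hours versus vehicle to assess flux. Run single stains once.

Keep confocal settings fixed, and measure LC3 puncta per cell area and perinuclear versus dispersed ATG9A, aiming for three donors.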